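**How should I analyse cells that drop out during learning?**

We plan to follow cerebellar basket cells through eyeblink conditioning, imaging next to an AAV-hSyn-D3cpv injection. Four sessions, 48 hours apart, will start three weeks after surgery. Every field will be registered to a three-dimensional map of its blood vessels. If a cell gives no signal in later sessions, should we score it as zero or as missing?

**Best answer**

Most people would worry about finding the same field again, but your vessel map covers that. I'd look at how long the cells must carry a foreign protein. Harm from a sustained manipulation builds up, and the resulting loss of function gets credited to whatever is being studied. Mouse hypothalamic neurons stripped of an inhibitory receptor subunit can die over weeks, probably from overexcitation, so that a lesion passes for altered signalling.

Your zeros could similarly turn degeneration into "learned suppression", while omitting them would describe only survivors.

Fix the calendar first. On the limited evidence available, these interneurons can be imaged by days 3–4 and last until about day 6, or day 12 with mannitol. Inject 15% mannitol (30 mL/kg, intraperitoneally) 15 minutes before the virus, and finish by day 10. Four sessions then fall on days 4, 6, 8 and 10, so do headplate implantation and habituation beforehand. Take stacks at each session and on day 13, and score zero only for cells that remain intact.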